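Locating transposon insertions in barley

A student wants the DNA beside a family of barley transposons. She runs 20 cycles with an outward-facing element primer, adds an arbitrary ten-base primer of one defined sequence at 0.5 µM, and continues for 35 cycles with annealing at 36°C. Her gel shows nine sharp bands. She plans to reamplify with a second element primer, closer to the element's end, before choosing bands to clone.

Go ahead with the nested reaction, alongside a control made with the arbitrary primer alone. Bands can be presumed to be junctions when linear enrichment is followed by only a few permissive cycles with a highly degenerate primer, probably because background then needs two rare priming events. Here, one defined primer is abundant and has 35 permissive cycles, so it readily makes sharp bands unaided. The usual caution applies. Choose products that shorten by the distance between the element primers, and sequence them to confirm the element's end.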